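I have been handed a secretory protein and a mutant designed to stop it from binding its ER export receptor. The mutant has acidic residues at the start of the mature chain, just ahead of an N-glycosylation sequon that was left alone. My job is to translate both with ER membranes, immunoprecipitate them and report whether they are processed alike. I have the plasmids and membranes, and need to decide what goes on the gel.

I cannot infer glycosylation from the sequence. Acidic residues between the cleavage site and a nearby sequon can prevent glycan addition while cleavage proceeds normally. Nor should I expect removing the motif to expose the site, since wild type can be glycosylated despite binding its receptor there during translation. I should watch for a mutant running 2–3 kDa below wild type.

Matched standards matter most, because two lanes alone cannot separate glycosylation, cleavage and charge.

1. I will change the acceptor asparagine to glutamine for a glycan-free standard. Adding the acidic mutation to that gives a double mutant, and adding a cleavage-blocking mutation instead gives an uncleaved standard.

2. I will compare samples with and without proteinase K and read the protected bands. Untranslocated precursor can follow membranes into the immunoprecipitate, and its signal peptide, at about 0.11 kDa per residue, can mimic a glycan.

3. I will run everything side by side for a long time. For a protein near 45 kDa, that means letting the 17 or 26 kDa marker run off.

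4. If the mutant matches both the glycan-free standard and the double mutant, below wild type, I will call it cleaved but unglycosylated. If it sits above the double mutant, it has a glycan. Should those two standards disagree, the uncleaved one will help distinguish failed cleavage from a charge effect.

5. I will digest with Endo H. Wild type should fall to about the level of an unglycosylated mutant, which should stay put.

If the glycan is missing, the mutation has changed two things. I would then confirm that the glycan-free standard still binds and is secreted, and compare both motifs in that background.

The evidence is narrow, resting on one protein and one substitution in vitro, and findings elsewhere are mixed. Some acidic mutants keep their glycan, so my report must wait for these lanes.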